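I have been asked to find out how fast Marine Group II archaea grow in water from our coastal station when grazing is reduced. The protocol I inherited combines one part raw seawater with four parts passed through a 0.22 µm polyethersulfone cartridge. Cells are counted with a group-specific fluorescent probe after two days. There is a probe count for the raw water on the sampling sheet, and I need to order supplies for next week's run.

My first thought is to divide the raw count by five, but that assumes the cartridge stops every archaeon. I should expect around 12% of all prokaryotes to get through, give or take three percentage points. The starting share is then 0.2 + 0.8 × 0.12, or about 0.30. Calling it 0.20 would give me an extra 0.2 per day of growth over two days.

For my target, the error could be larger. The membrane selects for small cells, and Marine Group II is among the groups enriched in filtrate. I have no dependable passage figure for that group, so 12% is only a provisional value that may be low.

I will therefore order enough probe to count raw water, fresh filtrate and each newly mixed bottle. Dividing the filtrate probe count by the raw probe count gives my own f. The mixtures should match raw count × (0.2 + 0.8f), and I will use their measured values in ln(final/initial)/2 for daily growth.

I also want an incubated bottle containing only filtrate, to see whether those archaea divide. Each new water collection gets fresh counts.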